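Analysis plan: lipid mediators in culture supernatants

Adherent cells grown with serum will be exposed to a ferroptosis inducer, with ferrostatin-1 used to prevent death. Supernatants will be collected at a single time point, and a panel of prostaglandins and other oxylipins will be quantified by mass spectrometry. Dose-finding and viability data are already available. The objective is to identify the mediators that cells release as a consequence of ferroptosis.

The protective drug here can also suppress basal prostaglandin production, which could mimic rescue. We will therefore run vehicle (V), inducer (I), ferrostatin-1 (F), both (IF), and cell-free medium (M) together. Provided F is quantifiable, we will test the inducer-by-inhibitor interaction on log concentrations, reporting confidence intervals. Support for dependence will require IF/F to be near one and clearly smaller than I/V. Comparable ratios will be classed as unresolved. A mediator will count as released only when I exceeds both V and M, since lost consumption of serum oxylipins can also lift I above V.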